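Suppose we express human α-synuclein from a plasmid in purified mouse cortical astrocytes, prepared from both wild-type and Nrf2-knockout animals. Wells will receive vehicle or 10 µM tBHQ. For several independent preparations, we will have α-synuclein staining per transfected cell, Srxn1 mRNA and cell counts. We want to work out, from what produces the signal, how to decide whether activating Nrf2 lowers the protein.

Start with what must happen for the staining to fall through this pathway. The cell must express Nrf2, the drug must activate it, and the drug's overall effect must be less α-synuclein in living cells. A flat signal could reflect a break at any of those links, so the drug has to suit the cell.

In cultured mouse cortical neurons, tBHQ does not suit. They repress Nrf2 epigenetically, and even after trichostatin A relieves the repression, 10 µM tBHQ gives no detectable lowering. Testing the pathway there calls for trichostatin A followed by 250 nM CDDO-TFEA, which does lower the protein.

Our cells, however, are astrocytes. Their Nrf2 responds without pretreatment, and 10 µM tBHQ lowers their over-expressed α-synuclein. The ordinary comparison therefore holds, and it follows in five steps.

1. Measured brightness is protein signal plus background. Subtract the background, then average over the transfected cells in each condition.

2. Expression and staining vary between preparations. Within each preparation and genotype, calculate R = mean tBHQ signal / mean vehicle signal, which cancels their shared scale. The fraction lost is 1 − R.

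3. Losing cells could change the average without changing any cell's protein content. Check that counts are comparable between treatments.

4. Active Nrf2 induces Srxn1. Confirm that this transcript rises in treated wild-type wells.

5. An effect that requires Nrf2 should disappear without it. Compare log R between genotypes, using independent preparations as replicates, and report the difference with a confidence interval.

A wild-type ratio below one, with a knockout ratio near one and a clear difference between them, supports lowering through Nrf2. Nothing in this reasoning calls for pretreatment or a second activator, so we run the tBHQ experiment as designed.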